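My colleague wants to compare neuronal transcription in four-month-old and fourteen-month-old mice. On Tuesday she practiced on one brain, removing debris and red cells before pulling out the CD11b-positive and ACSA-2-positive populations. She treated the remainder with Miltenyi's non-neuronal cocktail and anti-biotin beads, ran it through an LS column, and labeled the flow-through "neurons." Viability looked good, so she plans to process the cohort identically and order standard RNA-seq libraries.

Treating the flow-through as neurons is customary, but that tube receives every insufficiently labeled cell. The cocktail can deliver 90% purity or better, yet it can also leave endothelium or oligodendrocytes. If carryover changes with age, she could mistake it for neuronal aging.

She should first run RT-qPCR for Pecam1 and Cldn5 against Map2 and Tubb3, adding Olig2, Aif1, Gfap, Kcnj8 and Rgs5 to cover glia and pericytes. If endothelial signal persists, she should add 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin beads and incubate for 12 minutes at 2–8°C before loading. If Olig2 persists, she can try anti-O4 depletion ahead of the cocktail.

Experience differs among laboratories, and support for CD31 beads is thin. She can test them on half of a suspension, where Ct(Cldn5) − Ct(Map2) should exceed that of the untreated half.

She must also measure yield, which can run from tens of thousands to hundreds of thousands of cells or more. Below roughly 100 ng of RNA, both age groups need the same low-input preparation.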